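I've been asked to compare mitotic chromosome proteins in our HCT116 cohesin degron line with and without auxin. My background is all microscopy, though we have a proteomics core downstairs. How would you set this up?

I'd isolate mitotic chromosomes from four independent pairs of auxin and vehicle cultures and have the core compare them by label-free DIA. Agree on input and buffer with them, then pilot one pair.

- Synchronize in G2 with RO-3306, adding auxin (typically 500 µM IAA, or 1 µM 5-Ph-IAA for AID2) for the last two hours. Deplete before S phase instead if you're studying cohesion establishment.
- Release into nocodazole, maintaining auxin, and collect by shake-off. Aim for over 90% mitotic cells in both arms, since interphase contamination creates false hits.
- Isolate chromosomes in polyamine buffer over a sucrose cushion, saving whole-cell input.
- Confirm depletion by western and check the preps with DAPI, since separated chromatids may recover differently.
- Measure each prep's DNA with PicoGreen before adding SDS, and submit equal DNA amounts. If recovery does differ, histone normalization alone may not correct it.

Check that core histones are similar between arms, then normalize to them. Most cohesin leaves in prophase anyway, so other changes may be modest.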